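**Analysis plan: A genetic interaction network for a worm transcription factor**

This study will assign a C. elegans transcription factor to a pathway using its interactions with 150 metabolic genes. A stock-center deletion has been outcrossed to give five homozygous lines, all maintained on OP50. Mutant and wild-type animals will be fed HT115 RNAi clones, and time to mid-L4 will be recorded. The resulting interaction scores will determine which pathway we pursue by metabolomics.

**Line qualification comes first.** Interaction scores reflect the whole strain, including background mutations that escape notice on OP50. These can be severe on HT115 in the absence of RNAi, as the copper-importer mutation in RB2355 is. Normalizing to empty vector cannot remove their interactions with a knockdown, so the network could point to the wrong pathway.

We will time the five lines, the received stock, wild type and an independent CRISPR null on OP50 and pure empty-vector HT115. Each will have three replicates of over 50 animals, with at least five days allowed. All will start as bleached eggs. Plates with OP50 carryover will be repeated, because a 1% share can disguise a delay.

Only lines matching the CRISPR null will qualify. If none does, we will use that null. Delay common to both alleles and rescued by the intended gene will count as baseline biology.

**Scoring follows qualification.** For each genotype, we will calculate log(time on RNAi / time on empty vector), then subtract the wild-type value from the mutant value. Only interactions reproduced with an independent allele will guide metabolomics.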